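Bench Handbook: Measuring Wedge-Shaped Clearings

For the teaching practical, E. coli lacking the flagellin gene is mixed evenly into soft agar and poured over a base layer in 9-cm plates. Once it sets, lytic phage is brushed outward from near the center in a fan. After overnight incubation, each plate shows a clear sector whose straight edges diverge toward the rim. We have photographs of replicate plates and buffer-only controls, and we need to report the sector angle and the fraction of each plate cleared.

A hasty report could mistake this wedge for the temporary sector seen on swim plates and call for a larger, longer experiment that is not needed. That concern applies when a chemotactic front runs into phage. Killing leaves attractant uneaten, and the flanks can steer into the gap and rejoin farther out than a small dish allows. Our host has no flagellin and was poured as a lawn. It cannot swim up a gradient, and there is no migrating front to bend. Measure the clearing directly on the plates you have.

1. Check that the buffer-only controls have even lawns. A bare patch there would point to brush damage or poor pouring, which could be confused with lysis.

2. Use photographs taken at the same incubation time, under the same lighting, with a ruler in view. Lawn density and illumination affect where an edge appears to lie.

3. Define the boundary by one rule, such as the brightness halfway between clear agar and intact lawn. A fixed rule keeps different students' measurements comparable.

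4. Fit a straight line to each side and record the angle between them. Leave out the tip and the rim, where the brush mark and meniscus distort the outline.

5. Outline the clearing and divide its area by the total agar area. Tracing the outline captures irregularities that the angle alone would miss.

6. Report the mean and spread across plates, together with the incubation time and the amount of phage applied. Brushing varies by hand, so the plate is the unit of replication.

Read the sector in the ordinary way, as the area where phage was applied plus a margin of local spread. The overnight 9-cm plates are sufficient for this result.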